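A band fades from the blot, and no matching band appears. I've been reading how this happens to the enzyme PTEN after S-nitrosocysteine treatment. A common monoclonal barely detects the oxidized product, probably because its binding site is masked, so oxidation is underestimated. Evidently an antibody trusted to count a whole protein can overlook the very form being studied.

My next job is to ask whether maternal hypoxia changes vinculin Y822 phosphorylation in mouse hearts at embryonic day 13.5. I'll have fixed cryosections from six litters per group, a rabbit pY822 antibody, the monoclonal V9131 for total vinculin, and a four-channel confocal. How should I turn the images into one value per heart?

Here too, one antibody would stand for every form of a protein, and any form it can't bind would count as absent. V9131 corresponds to the PTEN monoclonal, and pY822 vinculin to the oxidized enzyme. If I measured inside its outline, I could lose most of the signal and miss a response to hypoxia.

PTEN only gives me the suspicion. It is a separate, known fact that pY822 in developing mouse heart lies mainly in cytoplasmic puncta that V9131 doesn't label, possibly because of altered conformation. Unlike the PTEN blot, though, my experiment has an antibody for the missing form, so I can measure it directly.

I'll outline whole cardiomyocytes using alpha-actinin, take single confocal planes, and average background-subtracted pY822 intensity over that area, with thresholds from negative controls. I won't calculate pixelwise phospho-to-total ratios. For specificity I'll request non-phosphorylatable Y822F hearts, with phosphatase treatment and a second phospho-antibody as weaker fallbacks.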